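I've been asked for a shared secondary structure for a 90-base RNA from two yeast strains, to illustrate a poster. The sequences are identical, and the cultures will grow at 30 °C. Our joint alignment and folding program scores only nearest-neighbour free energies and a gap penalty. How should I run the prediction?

Identical inputs are unusual for a comparative tool, and predictors tend to impose their calibration cases on unfamiliar ones. CT software tuned for iodine, for instance, overcorrects calcium for body size.

A pairwise grammar trained on diverged homologs would worry me here. It can overcall pairs in identical sequences, lowering the fraction that are correct without finding more true ones, probably because it takes conservation as evidence of pairing.

But that requires a score that rewards conservation, and mine has none. Two gaplessly aligned copies simply double each structure's energy, leaving the ranking unchanged. I'll enter both sequences as usual, set the temperature to 30 °C, and draw the lowest-energy structure.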